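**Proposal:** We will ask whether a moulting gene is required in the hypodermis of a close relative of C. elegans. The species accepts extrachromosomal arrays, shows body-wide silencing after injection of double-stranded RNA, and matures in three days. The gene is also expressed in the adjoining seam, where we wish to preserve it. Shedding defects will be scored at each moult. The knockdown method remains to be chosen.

**Review:** This aim calls for a local intervention in an animal that can distribute the agent. However, spread after one kind of delivery is an uncertain guide to spread after another. If you take the injection response as a forecast for RNA made within the hypodermis, you may greatly overestimate seam knockdown and spend months making a transport mutant that you don't need.

C. elegans also has systemic RNAi, yet an intron-spaced hairpin under a dpy-7 promoter, apparently dpy-7syn1, can strongly silence its hypodermal GFP with no visible loss in the seam. The reason is unknown, and other labs do find spread from neurons and pharynx. In your species, confinement is therefore a possibility to test.

I would pilot a hairpin in the ordinary background. Try dpy-7syn1, whose two altered GATA sites avoid the native promoter's weak activity in dividing seam cells, and confirm where it is expressed in your animal. Follow it with an outron, a few hundred base pairs of sense exon, an intron spacer, the antisense fragment and the p10 3′UTR.

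Target GFP first, with reporters in both tissues and each exposure set on non-carrier siblings. If the hypodermis fades while the seam holds at every stage you intend to score, proceed to the moulting gene.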